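A magnetic bead against CD66b can hold a weakly positive cell as well as a strongly positive one. CD66b is regarded as a granulocyte marker, but in sepsis some monocytic blood cells carry a little. They join the preparation, pass its purity test, and contribute transcripts that may be attributed to neutrophils.

The general point is that a marker's specificity was established in particular circumstances, and illness can take you outside them.

**Exercise**

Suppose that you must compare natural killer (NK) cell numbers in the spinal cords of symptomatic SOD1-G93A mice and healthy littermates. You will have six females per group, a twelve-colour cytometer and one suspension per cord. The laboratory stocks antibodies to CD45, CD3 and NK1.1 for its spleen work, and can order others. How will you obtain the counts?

**Solution**

Borrowing the spleen panel would rest identity on one antigen in a diseased organ, where other lineages may share it. NK1.1 corresponds to CD66b, degeneration to sepsis, and the cord's myeloid cells to the monocytes. The count could rise selectively in sick animals and be mistaken for recruitment.

In this model, microglia and CD45-high F4/80+ myeloid cells can indeed carry NK1.1, and increased microglial Klrb1c, its gene, argues against a staining artifact. A larger CD45+CD3−NK1.1+ population therefore doesn't establish even an innate lymphoid increase.

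Order CX3CR1, F4/80, NKp46, CD49b and a viability dye. Separate CD45-intermediate CX3CR1+ microglia, CD45-high CX3CR1+ macrophages and CD45-high CX3CR1− candidate lymphocytes. Remove F4/80+ cells from the last group, and count its CD3−NK1.1+NKp46+CD49b+ cells. Because findings vary between laboratories, also measure NK1.1 in each compartment against that compartment's own background.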